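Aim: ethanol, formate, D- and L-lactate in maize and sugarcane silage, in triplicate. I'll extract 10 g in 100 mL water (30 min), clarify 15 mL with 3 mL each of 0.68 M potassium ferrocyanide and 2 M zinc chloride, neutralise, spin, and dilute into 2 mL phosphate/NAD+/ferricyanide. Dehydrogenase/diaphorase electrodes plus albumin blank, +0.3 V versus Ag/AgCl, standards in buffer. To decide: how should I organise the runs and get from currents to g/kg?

The electrodes detect ferrocyanide, so carryover from clarification could mimic analyte. However, 6 mmol zinc comfortably precipitates the 2 mmol ferrocyanide added. The albumin electrode subtracts remaining traces, along with directly oxidised plant phenolics.

The leftover zinc, roughly 0.1 M, could inhibit the enzymes, which the blank would not correct. Neutralising to pH 7.5–8 before spinning removes most of it, and dilution into phosphate lowers free zinc further. Substantial inhibition is therefore unlikely. Strongly alkaline overshoot should be avoided because it releases ferrocyanide from the precipitate.

Ethanol can evaporate, but losses should be small with capped vessels and same-day measurement.

Buffer calibration should therefore work. Each day, run a processed reagent blank and standards for each analyte, then the three independent extracts per silage in mixed order, rinsing between samples and repeating a standard every few measurements. Start at roughly 20- to 100-fold dilution and adjust into each linear range; sugarcane ethanol may need more dilution and formate less. Confirm recovery of about 90–110% with one spiked extract per silage, using standard addition if it falls outside that range.

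Subtract baseline and albumin currents from each plateau, convert with that electrode's calibration, and subtract the reagent blank to obtain c in mM. Then g/kg fresh silage = c × D × (V/15) × M × 0.010, where D is the total dilution after clarification and V is 21 mL plus neutralising base. M is 46.07 for ethanol, 46.03 for formic acid and 90.08 for lactic acid. Including the silage's own water raises 0.010 to about 0.0107 at 30% dry matter. Divide by the dry-matter fraction for dry-basis values.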